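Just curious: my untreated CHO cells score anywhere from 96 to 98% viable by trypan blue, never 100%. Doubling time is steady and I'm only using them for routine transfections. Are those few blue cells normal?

Yes, that's completely normal, and 96 to 98% is what a healthy CHO culture looks like. A few cells are always dying in any growing population, and harvesting and pipetting damage a few more, so you'd rarely see 100%. The difference between 96 and 98% is also within counting noise: in a count of 200 cells, it's eight blue cells versus four.

Most transfection protocols ask for at least 90 to 95% viability, so with a steady doubling time you're fine to carry on. Just count within about five minutes of adding the dye, since longer exposure starts to stain healthy cells. I'd only look into it if viability trended down over several passages or growth slowed.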